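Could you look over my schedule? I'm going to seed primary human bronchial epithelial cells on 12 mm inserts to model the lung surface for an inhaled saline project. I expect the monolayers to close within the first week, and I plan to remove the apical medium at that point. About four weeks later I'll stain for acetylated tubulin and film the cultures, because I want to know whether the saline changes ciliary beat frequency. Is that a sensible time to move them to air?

Yes, lift them when the monolayer closes.

There is a reason to wait with primary fetal human alveolar cultures. Their HTII-280+ type II cells accumulate after confluence and become more numerous under medium than in air, so an immediate lift probably leaves fewer. Those cultures are best kept submerged in supplemented medium for 7–14 days.

Your cells are bronchial. They have no type II population to build, and submersion suppresses the ciliation that your measurement depends on. Holding them under medium would only postpone your cilia.

Feed both chambers until the sheet is continuous, and check each insert for gaps, including around the edge. Then remove the apical medium and supply your usual bronchial differentiation medium from below. Keep to your regular feeding schedule and rinse off mucus as it builds up. At about four weeks, confirm ciliation with the acetylated tubulin stain on spare inserts, and film treated and control cultures at the same temperature, since beat frequency depends on it. Go ahead with the schedule you wrote.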